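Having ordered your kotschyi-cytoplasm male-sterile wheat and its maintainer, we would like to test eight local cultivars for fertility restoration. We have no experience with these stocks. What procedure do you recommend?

Cross each cultivar onto the male-sterile line, then measure seed set on bagged heads of the F1 plants. This takes at least two generations, since seed set from the initial cross tells you nothing about restoration.

- Sow about 25 sterile plants, ten maintainers and six to nine plants of each cultivar, spreading the pollen parents over three sowings ten days apart. Vernalise winter types for six to eight weeks at about 4°C, then grow at around 20°C by day and 15°C at night with 16 hours of light.

- Bag sterile heads in glassine before flowering. They need no emasculation, but leave several bagged and unpollinated to confirm sterility.

- When florets gape and stigmas are feathery, clip the glume tips, twirl a shedding spike inside the bag and close it again. Repeat two days later. Three heads per cultivar should give at least 30 seeds.

- Pollinate other sterile heads with the maintainer to renew the sterile stock, and self the maintainer under bags. Label these carefully, as the seed looks alike.

- Grow about ten plants per F1 alongside the sterile line, the maintainer, the cultivars and, if available, a known restored hybrid. Chilling moist, fresh seed for three to five days helps break dormancy.

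- Bag two or three early heads per plant before flowering. At maturity, count grains in the two basal florets of each developed spikelet and express this as a percentage of those florets.

As working limits, treat at least 80% of the fertile parent's set as restoration, essentially no seed as provisional maintenance, and anything between as partial restoration. One normal restorer copy gives only about two thirds of full set per head. Many ordinary wheats restore this cytoplasm at least partly, while those with the 1BL.1RS translocation lack the restorer on 1BS and often maintain it. It can also induce haploids, so exclude any unusually small, sterile plants from the averages.

For unknown reasons, a working restorer can give an almost sterile F1 yet restore normally after backcrossing. Unless the cultivar carries 1BL.1RS, pollinate spare heads of such an F1 with the 1BL.1RS maintainer. Use markers to pick the half of the progeny carrying 1BS, and score them beside a hybrid with one restorer copy. Similar set means the cultivar's restorer works.

Avoid heat and drought from booting onwards, since both mimic poor restoration, and confirm promising cultivars in your own field conditions.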